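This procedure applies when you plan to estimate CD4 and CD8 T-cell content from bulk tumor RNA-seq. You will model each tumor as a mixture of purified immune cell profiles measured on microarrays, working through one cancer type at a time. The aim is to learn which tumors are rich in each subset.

Most people trim the references and fit least squares once. In a few cancers, this leaves the subsets anticorrelated, probably because extremely overexpressed tumor genes shift signal between similar references.

1. Correlate the CD4 and CD8 estimates across tumors, since Pearson's r ≤ -0.3 is best treated as an artifact.
2. At such values, remove each tumor's top remaining signature gene from all tumors and references, because large residuals dominate squared error.
3. Refit, repeating until r exceeds -0.3.
4. Report the removed genes and both correlations. Pruning is workable without proven accuracy gains, and you selected the final r, so do not call it validation.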